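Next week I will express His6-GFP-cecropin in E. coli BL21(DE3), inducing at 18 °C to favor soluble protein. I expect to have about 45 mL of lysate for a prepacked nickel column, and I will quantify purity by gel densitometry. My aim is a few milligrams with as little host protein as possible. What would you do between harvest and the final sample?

Add 5 mL of 2% sarkosyl to your 45 mL of lysate before centrifuging, and mix gently for 15–18 hours at room temperature. Cationic fusions like yours can bind nickel badly even when fully soluble, so direct loading risks a small, contaminated eluate. Treatment raises capture and yield, and should roughly double the purity of a GFP fusion, or better.

Use 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors for lysis. After incubation, clarify, load, wash and apply a gradient to 500 mM imidazole with 0.2% sarkosyl present. Dialyze into 166 mM sodium bicarbonate pH 8.0 and assay the cecropin, since retained activity and complete detergent removal are not assured.

Why it works is much less certain than that it works. One untested idea is that sarkosyl relaxes the protein and reveals a masked tag. Alternatively, it may free the fusion from aggregates, membrane fragments or nucleic acids. Better binding would not distinguish these, and they call for the same procedure. Add the detergent before you spin.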